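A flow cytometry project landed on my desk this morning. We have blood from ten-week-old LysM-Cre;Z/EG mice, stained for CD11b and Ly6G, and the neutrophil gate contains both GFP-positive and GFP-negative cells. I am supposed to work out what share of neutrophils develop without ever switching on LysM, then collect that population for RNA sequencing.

Z/EG is a randomly inserted CAG transgene, and LysM-Cre acts late in blood development. This reporter can work well with early Cre yet remain unrecombined, with a methylated promoter, in blood cells exposed later. My dark population could therefore have expressed LysM after all.

Sections pose a related problem. CAG-CAT-EGFP can light up the neighbours of postnatal olfactory neurons while missing the neurons under either P0-Cre or Wnt1-Cre, though ROSA26-lacZ picks up some with P0-Cre. The mechanism need not be the same, and reports from different labs are mixed, so I must test our animals.

1. My priority is to cross LysM-Cre to ROSA26-YFP, changing both locus and promoter. Another driver on Z/EG would inherit the same weakness.
2. I will cross each reporter to a germline Cre and divide labelled neutrophils by all gated neutrophils at ten weeks. If that falls far short of 100%, its negatives tell me nothing.
3. Passing that test says nothing about late recombination. I will also challenge each reporter with a Cre known to act efficiently at the same myeloid stage.
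4. I will set gates on identically prepared Cre-negative blood and check detection of both proteins with an antibody.
5. I will collect ample events from several mice and tabulate fractions by animal, cell type and reporter, watching for labelled precursors with unlabelled progeny.
6. If the reporters disagree, I will sort dark neutrophils for genomic PCR. Finding the recombined allele means expression or detection failed. Finding only the intact allele still leaves Cre exposure possible.
7. I will read positives as a history of Cre activity. Any ancestry claim needs a second driver, a check for current Cre expression and ideally tracing without Cre.

Sequencing can wait until a negative population persists with a reporter that passes steps 2 and 3.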